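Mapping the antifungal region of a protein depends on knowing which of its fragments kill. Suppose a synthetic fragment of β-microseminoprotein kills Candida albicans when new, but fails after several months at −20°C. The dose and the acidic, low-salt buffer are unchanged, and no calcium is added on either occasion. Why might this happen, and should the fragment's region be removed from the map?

Such fragments can lose activity in storage and regain it with EDTA, although the evidence is thin. The reason is unsettled. Trace calcium or another metal may inhibit them, since adding none does not ensure their absence. Alternatively, EDTA may sensitize the fungus to partly deteriorated peptide, which an EDTA-only control cannot exclude. At the formerly effective dose and pH, compare buffer, fragment, EDTA, and fragment with equimolar EDTA, allowing for incomplete recovery. If only the combination kills, keep the region mapped and note the requirement. If nothing kills, verify the assay and test fresh peptide before redrawing anything.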